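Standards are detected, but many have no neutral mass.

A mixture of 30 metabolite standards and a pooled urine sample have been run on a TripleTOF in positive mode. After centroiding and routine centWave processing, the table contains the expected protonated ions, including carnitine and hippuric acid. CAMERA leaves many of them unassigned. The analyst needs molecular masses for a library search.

Reporting that these compounds form only one ion would probably be wrong. Their weaker adducts and fragments may have failed centWave's default requirement of three scans at intensity 100 or above, depriving CAMERA of a second ion.

Locate those partners in the raw spectra, then reprocess with `prefilter = c(0, 0)`. Reducing `snthresh` cannot restore discarded traces. Group by retention time, and loosen any correlation cutoff that separates known pairs. This remedy has had limited testing, so confirm that the partners return and more standards receive correct masses.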